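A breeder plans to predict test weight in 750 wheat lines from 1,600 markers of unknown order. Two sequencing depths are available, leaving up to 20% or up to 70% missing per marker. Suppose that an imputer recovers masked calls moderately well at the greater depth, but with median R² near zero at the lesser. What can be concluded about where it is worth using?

Model answer. The score describes components, whereas the goal depends on their combined effect. Components with little individual value can be useful jointly, probably because weak evidence mounts up. Here the model combines imputed markers into relationships among wheat lines. Reserving imputation for the deeper data would probably spend effort where it adds little, while leaving the shallow data flattened toward the average by mean filling.

The result establishes only that genotypes are recovered less well at low depth. For prediction, the pattern in such crop panels tends to run the other way: means suffice up to about 20% missing, and methods such as random forest gain most under heavy missingness, despite their low R². The breeder should impute the shallow data without phenotypes, compare with mean filling on identical, repeated folds, and keep the imputer if it predicts test weight better.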